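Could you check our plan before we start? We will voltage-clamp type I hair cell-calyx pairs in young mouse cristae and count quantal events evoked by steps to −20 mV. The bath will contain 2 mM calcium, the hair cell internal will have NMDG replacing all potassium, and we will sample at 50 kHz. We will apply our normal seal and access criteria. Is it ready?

With a stimulating pipette so near the receiving membrane, I ask whether its contents could supply the response themselves. At this synapse, a K+-filled pipette that loses its seal can produce graded, time-locked calyx currents resembling nonquantal transmission, probably because depolarization drives K+ out of the tip.

That requires potassium in the presynaptic pipette, and yours has none. A lost seal would cost you the recording, as in any patch experiment, but couldn't deliver a pulse of K+ from that electrode. Go ahead with your normal criteria, and compare event counts during the steps with the preceding baseline.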